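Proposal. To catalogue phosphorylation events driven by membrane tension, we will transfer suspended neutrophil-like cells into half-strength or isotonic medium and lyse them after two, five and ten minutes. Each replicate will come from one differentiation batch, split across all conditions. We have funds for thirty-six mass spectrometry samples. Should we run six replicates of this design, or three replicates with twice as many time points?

Review. Variation in differentiation is the familiar objection, but splitting every batch across conditions deals with it.

Both allocations take for granted that making the cells bigger delivers a mechanical load. A structure with surplus material folded into it can absorb such a change by unfurling. The intended stimulus then never arrives, although all the treatment's other effects do, and replication only measures those more precisely.

In this case, a near doubling of volume requires up to about 60% extra surface, and neutrophils carry around 100% in folds. Tether force can show no detectable response, probably because the folds give way at almost constant tension. You could obtain a highly reproducible list of responses to ion dilution, volume regulation and altered shape, and publish it as a tension catalogue.

Neither swelling nor the signalling that follows it is proof of increased tension, so commit no samples yet. Other groups' findings go both ways, which makes a local measurement necessary. Pull tethers before and after dilution on the same cells, attached as lightly as possible to resemble your suspension, and cover the three lysis times. Include an isotonic sham and enough pairs to resolve the smallest increase you consider meaningful. If force is flat, look for a stronger dilution that raises it while leaving cells intact. Then keep the time points at which force is measurably elevated, and spend the remaining samples on replicates.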